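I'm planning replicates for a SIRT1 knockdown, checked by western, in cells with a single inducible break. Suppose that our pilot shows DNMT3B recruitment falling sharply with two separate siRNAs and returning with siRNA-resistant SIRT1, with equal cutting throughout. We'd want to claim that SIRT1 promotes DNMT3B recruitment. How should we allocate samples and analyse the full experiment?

With incomplete depletion and only one site to supply, I first ask whether the leftovers could conceal an effect. Uninduced Pichia yeast can stain as heavily as induced yeast on colony blots, probably because slight expression saturates detection. SIRT1 can likewise persist at a break after knockdown, so unchanged repair can't be interpreted without tracking local occupancy and acetylation.

That problem undermines negative results, however, and your claim would rest on a positive, rescued one. Residual SIRT1 could make you underestimate its contribution, but the contribution would stand.

Keep the western as your validation, and spend your material on at least three independent transfections, each including control, both siRNAs and rescue. Compare IgG-subtracted percent input for DNMT3B, treating each experiment as a block.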